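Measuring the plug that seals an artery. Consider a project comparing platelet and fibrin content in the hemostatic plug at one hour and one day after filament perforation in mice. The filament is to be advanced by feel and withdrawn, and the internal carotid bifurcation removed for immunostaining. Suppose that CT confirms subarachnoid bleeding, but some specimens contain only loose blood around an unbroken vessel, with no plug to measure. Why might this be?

Only the bifurcation was sampled, although nobody saw the filament exit there. Filaments can pierce the proximal intracranial carotid or proximal anterior cerebral artery, leaving the wound and its plug outside such a specimen. Proximal carotid injury occurs in living mice at an unknown rate. Arterial curvature might explain it, as might the filament's properties and path.

These specimens should count as missing measurements, never as zero plug. Although intact recovery remains unproven, collect the entire intracranial carotid with the start of both cerebral branches, section from the proximal end, and measure plugs only at an identified breach.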